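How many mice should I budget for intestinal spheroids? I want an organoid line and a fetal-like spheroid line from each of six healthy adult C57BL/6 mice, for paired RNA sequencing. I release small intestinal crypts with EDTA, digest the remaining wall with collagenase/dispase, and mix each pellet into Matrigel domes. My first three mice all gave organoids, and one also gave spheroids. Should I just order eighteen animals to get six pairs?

Change your seeding before you order. Mixing that digest straight into gel loses roughly two mice in three, which looks like biological variation but is largely avoidable. Let the cells attach on top of set gel first, and expect most or all animals to work.

In a 24-well plate, set 150–200 µL Matrigel per well at 37°C. Wash the pellet twice in basal medium (Advanced DMEM/F12 with antimicrobials) containing 2 mM EDTA, then twice in DPBS with 10% serum, spinning at 300 × g for five minutes each time. Resuspend in liquid EGF/Noggin/R-spondin (ENR) medium, spread 250 µL per well, and incubate for one hour. The liquid is essential, because cells suspended in gel miss the attachment step even over an underlay.

Gently remove the medium, cover with 100–150 µL Matrigel, let it set, and add 500 µL ENR with 10 µM Y-27632. Switch to basal medium after 48 hours and look for clear cysts around day six.

The evidence comes from one laboratory, so split your next few digests between this and domes before fixing numbers.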